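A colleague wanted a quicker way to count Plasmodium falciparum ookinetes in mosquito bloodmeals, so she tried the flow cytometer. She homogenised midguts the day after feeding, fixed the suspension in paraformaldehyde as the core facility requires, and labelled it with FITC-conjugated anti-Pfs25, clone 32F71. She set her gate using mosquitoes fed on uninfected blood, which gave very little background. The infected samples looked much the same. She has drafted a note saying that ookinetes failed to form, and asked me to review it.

The note should wait, because these tubes could look empty even if they were full of ookinetes. Clone 32F71 apparently does not recognise paraformaldehyde-fixed ookinetes, and a cytometer depends on that binding just as a microscope does. The likely cause is an altered conformation-dependent epitope, although this is unproven. Her uninfected control measures only background and is blank whether the antibody works or not.

I would ask her to split homogenate from a known infected batch three ways. She should stain one portion unfixed in PBS, starting with 30 minutes at room temperature, and examine it by microscope within containment. The second should go through her paraformaldehyde protocol. The third should be air-dried on coated slides, fixed in ice-cold acetone for two minutes and then stained. Each needs an uninfected partner.

If only the paraformaldehyde portion is blank, she should count on acetone-fixed smears. Shorter fixation cannot be assumed safe, and cytometry with another clone needs the same check. She should also dissect the remaining mosquitoes on day 10, since plentiful oocysts would show that ookinetes had formed.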